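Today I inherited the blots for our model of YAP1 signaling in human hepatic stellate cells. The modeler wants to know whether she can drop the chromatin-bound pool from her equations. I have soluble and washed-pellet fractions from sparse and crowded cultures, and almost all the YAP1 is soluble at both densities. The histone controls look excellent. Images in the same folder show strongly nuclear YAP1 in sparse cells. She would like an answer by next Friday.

I can't justify dropping that pool yet. Nuclear YAP1 could really be unbound, but it could also have left chromatin in the tube. Histones would look excellent either way. I'd happily use ordinary fractions for her nuclear-to-cytoplasmic shifts wherever they match imaging, but here I need to secure the complexes before breaking the cells.

First I'll rinse each 10 cm dish and give it 6 mL PBS with 1 mM DSP, a reversible crosslinker, fresh from DMSO stock. After 30 minutes at room temperature, I'll add 180 µL of 1 M Tris pH 8.0 for 15 minutes and do three PBS rinses. Any early DTT would undo this.

My lysis mix will be 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, supplemented with RNase and protease inhibitors. That should remove actin and leave trapped YAP1. I'll spin at 15,000 × g for 10 minutes at 4°C, rinse five times with 400 µL PBS, resuspend in PBS, and spin again at 10,000 × g for 2 minutes.

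Her model concerns binding, so I want more than insolubility. I'll sonicate briefly in 100 µL of the mix minus guanidine, then digest for 30 minutes at 37°C with 2 mM CaCl₂ and micrococcal nuclease, choosing the dose by DNA release. After a 30-minute spin at 20,000 × g, both fractions get LDS buffer with DTT, brief sonication and 10 minutes at 70°C. I'll load by cell equivalents and check actin and pellet H3.

Some labs see major washout and others don't, with no known explanation, so I need uncrosslinked dishes and fresh immunofluorescence alongside. If DSP reveals nuclease-releasable YAP1 that follows density, the pool stays. I won't give her an absolute bound fraction, because the evidence is mostly qualitative and nuclease frees only about half the retained YAP1.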